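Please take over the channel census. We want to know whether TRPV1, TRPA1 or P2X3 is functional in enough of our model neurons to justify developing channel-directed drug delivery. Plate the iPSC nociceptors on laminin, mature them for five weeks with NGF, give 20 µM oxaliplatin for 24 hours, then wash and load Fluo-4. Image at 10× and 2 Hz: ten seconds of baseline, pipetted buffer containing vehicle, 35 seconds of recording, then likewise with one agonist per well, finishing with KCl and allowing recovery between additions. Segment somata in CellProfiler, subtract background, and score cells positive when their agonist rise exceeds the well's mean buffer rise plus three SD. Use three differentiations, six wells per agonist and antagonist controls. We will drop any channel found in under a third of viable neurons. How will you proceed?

Because a low count will eliminate a channel, I am looking hardest for ways to miss responsive cells. Oxaliplatin can sensitize TRP channels, and NGF supports TRPV1 function, but both belong to your intended model. Solvent effects are covered by the vehicle addition, and using one agonist per well avoids cross-desensitization. P2X3 currents are brief, yet the resulting calcium signals generally last long enough for imaging at 2 Hz. KCl comes last, so it cannot disturb earlier responses.

The buffer addition is harder to dismiss. Pipetting applies shear to sensory neurons, and some may respond with real calcium transients. Those cells then set the threshold for the whole well. As a rough illustration, if a tenth respond with amplitude one and the rest stay flat, the mean is 0.1 and the standard deviation is 0.3. The cutoff becomes one, as large as a full response, so many true agonist responses could be scored negative.

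Shear can also release ATP from cells. P2X3 desensitizes at very low ATP concentrations and can take many minutes to recover, so the control addition could silence it before its agonist arrives. Calcium returning to baseline would not establish that the receptor had recovered. Antagonists would not reveal these missed cells, and KCl would still count them as viable. Both effects push the fraction downward, potentially across your one-third boundary.

I will proceed with two changes. First, I will replace pipetted additions with gentle continuous perfusion, switching between vehicle, agonist and KCl at constant flow, which limits shear transients and clears released ATP. Second, before the census, I will compare agonist-first and vehicle-first wells in a small pilot, confirming that vehicle traces are quiet and agonist responses are undiminished before any channel is dropped. I am fairly confident that the original sequence risks undercounting, especially for P2X3, although I cannot tell how mechanically sensitive these cultures are until we see the traces.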